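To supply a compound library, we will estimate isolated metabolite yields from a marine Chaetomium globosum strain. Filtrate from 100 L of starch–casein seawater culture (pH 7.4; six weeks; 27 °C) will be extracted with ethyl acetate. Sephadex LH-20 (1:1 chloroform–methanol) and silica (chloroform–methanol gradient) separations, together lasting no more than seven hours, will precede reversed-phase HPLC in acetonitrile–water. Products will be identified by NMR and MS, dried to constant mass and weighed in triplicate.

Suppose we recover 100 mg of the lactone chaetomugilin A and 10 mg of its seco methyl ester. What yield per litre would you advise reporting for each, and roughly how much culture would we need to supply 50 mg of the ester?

A lactone becomes its seco methyl ester when methanol attacks the ring carbonyl and releases the alcohol end of the ring. At a useful rate, this generally needs acid, base, heat or a strained ring. Since both of your first two columns use methanol, it is natural to ask whether the ester could be made from chaetomugilin A during purification, in which case its yield would depend on the workup more than on the culture.

For that to account for 10 mg, roughly 9% of the original lactone would have to open within seven hours. Chaetomugilin A has a substituted six-membered lactone in a fused ring system, which favours the closed form. The culture is nearly neutral, the extraction uses ethyl acetate, LH-20 is essentially inert, and silica is only weakly acidic. No catalyst is added, and the HPLC step contains no methanol. Conversion on that scale is unlikely in a few hours at room temperature, so it is reasonable to treat both compounds as products of the culture and scale accordingly.

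I would report **1.0 mg/L for chaetomugilin A and 0.10 mg/L for the seco methyl ester**, described as isolated yields from one 100 L, six-week culture. These figures already include purification losses, which makes them the right ones for planning library supply. The triplicate weighings give the precision of the mass measurement for that batch.

At the same recovery, 50 mg of ester requires 50 mg ÷ 0.10 mg/L, or **about 500 L of culture**. That is five batches of the present size, or four more if the first 10 mg counts towards the total. The full 500 L should also provide roughly 500 mg of chaetomugilin A.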